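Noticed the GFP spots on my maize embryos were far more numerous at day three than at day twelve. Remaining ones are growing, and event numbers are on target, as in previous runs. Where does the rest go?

Most of those spots were transient expression, and losing them is normal.

1. At day three, many cells are expressing DNA that reached the nucleus but never integrated. It is then degraded or diluted by division, and the GFP already made fades over several days.
2. A smaller share of the cells die from the treatment or selection, or integrate the DNA but silence it or never divide.

Typically only a few percent or less of the early spots become stable sectors, and the ones growing at day twelve are your likely events. With numbers on target, there is nothing to change. Keep logging the day-three score, since in a poor run it helps separate a delivery problem from a culture problem.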